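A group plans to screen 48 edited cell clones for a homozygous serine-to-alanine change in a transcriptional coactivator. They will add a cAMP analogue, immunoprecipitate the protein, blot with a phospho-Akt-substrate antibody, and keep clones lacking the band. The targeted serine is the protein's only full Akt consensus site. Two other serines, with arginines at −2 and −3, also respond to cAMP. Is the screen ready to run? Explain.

The design treats a strict qualifying test as a complete inventory of what can give signal. Wherever some real cases lack the qualifying property, the inventory comes up short. For example, drug-binding sites are often accepted only if excess drug prevents labelling by a photoreactive analogue. Real sites can fail that test, possibly because both molecules fit in the pocket.

Here the qualification is the full consensus, and two responsive serines have been left off the inventory. If they are detected, correctly edited clones will keep the band and be discarded, and the editing will appear to have failed.

The screen is therefore not ready. Akt-substrate antibodies can recognise PKA-type sites without an arginine at −5, so the band should be expected to survive one substitution and to need combined mutations to disappear. The group should identify edited clones by sequencing the locus. They should then confirm loss of phosphorylation with a site-specific antibody validated against the alanine mutant, comparing stimulated and unstimulated cells and measuring total coactivator. A surviving motif band is no reason to reject a clone.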